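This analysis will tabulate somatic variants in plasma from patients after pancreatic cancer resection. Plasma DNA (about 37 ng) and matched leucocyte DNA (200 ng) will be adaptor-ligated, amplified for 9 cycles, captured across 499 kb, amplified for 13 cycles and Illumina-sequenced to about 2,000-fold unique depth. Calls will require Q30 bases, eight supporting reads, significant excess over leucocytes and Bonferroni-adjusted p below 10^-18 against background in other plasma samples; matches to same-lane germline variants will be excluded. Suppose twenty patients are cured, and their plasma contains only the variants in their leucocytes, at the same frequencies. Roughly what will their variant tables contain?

A plasma fragment enters the library as one of roughly 11,000 copies of its locus, of which about 2,000 will be represented in the final data. During storage and preparation it may acquire an oxidised guanine or a deaminated cytosine, and during 22 amplification cycles it may be miscopied. Its descendants can then carry a false base with an excellent quality score. However, they share the original fragment's ends and collapse to one unique observation. A false call needs many independent fragments to suffer the same change at the same position.

At a rough, fairly pessimistic error rate of 3 in 10,000 per specific substitution, a position would show about 0.6 false reads. Across 1.5 million possible substitutions, the eight-read rule alone might admit an occasional error. The adjusted threshold, however, demands a raw probability near 10^-24, equivalent to roughly twenty or more reads at that background. Random errors fall far short of this. Error-prone sites also recur in the other plasma samples, which undergo the same handling, and so raise their own threshold.

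A fragment from a clonal blood cell population carries a real mutation and retains it throughout processing. Its counterparts are present at the same frequency in the leucocyte DNA, though. Any clone abundant enough to clear the plasma threshold should be well represented there too, and will very rarely show a significant excess.

Finally, a fragment could be assigned to the wrong patient during pooled sequencing. Such transfer usually contributes well under the roughly 1% needed, and its likeliest visible products, other patients' germline alleles, are explicitly excluded.

The twenty tables should therefore be empty or very nearly so, with zero somatic calls for the typical patient and at most a stray call across the group.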